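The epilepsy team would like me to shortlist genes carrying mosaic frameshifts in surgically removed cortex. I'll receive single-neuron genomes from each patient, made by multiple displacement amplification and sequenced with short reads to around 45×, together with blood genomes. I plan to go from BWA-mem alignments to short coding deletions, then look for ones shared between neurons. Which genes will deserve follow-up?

My shortlist can only contain deletions that survive calling. Strict linkage to a heterozygous SNP loses about three in ten phaseable germline deletions, and might cost me mosaic frameshifts too. Tolerating a single reference-looking read on the affected haplotype roughly halves the germline loss, but more artifacts get through. Before ranking genes, I'll test both settings in several neurons against deletions known from blood. If strictness costs little, it stays. If tolerance recovers substantially more, I'll use it, with each neuron's support cutoff set for less than 10% estimated false discovery.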